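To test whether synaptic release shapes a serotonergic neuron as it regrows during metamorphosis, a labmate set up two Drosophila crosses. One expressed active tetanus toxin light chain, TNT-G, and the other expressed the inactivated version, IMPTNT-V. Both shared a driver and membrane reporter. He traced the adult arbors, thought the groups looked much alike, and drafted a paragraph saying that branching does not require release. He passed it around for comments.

Add flies carrying only the driver and reporter, and rear them alongside both toxin genotypes in the same background. IMPTNT-V can itself alter branching slightly and may retain some activity. Similar arbors could therefore mean that neither construct did anything or that both did.

Count dendrites and terminals separately. For each, call the reporter-only mean R, the inactivated mean I and the active mean T. Report T − R for the total change, I − R for the control's own shift, and T − I for what active toxin adds, all with confidence intervals.

Accept the control as neutral only if the interval for I − R excludes shifts that would matter. If I falls between R and T, the original comparison may understate the effect. If both lines move equally, residual activity and nonspecific effects both remain possible. Rule out differences in reporter brightness too.

The evidence for this shift comes from one cell type and its cause is unsettled, so he must measure it in his own neuron. The paragraph should wait until then.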